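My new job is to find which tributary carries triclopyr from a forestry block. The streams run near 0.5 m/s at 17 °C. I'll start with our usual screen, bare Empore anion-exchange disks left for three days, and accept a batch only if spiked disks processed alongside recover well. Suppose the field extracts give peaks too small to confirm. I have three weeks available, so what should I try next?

Failed extraction would be everyone's first suspect, but the spiked disks would catch that. With weeks in hand I'd be tempted just to wait longer, which amounts to buying signal with exposure time. That bargain holds only while the collector remains fit to analyse. Past that point, extra days put at risk whatever it has already gathered.

My bare disks can start to lose their integrity after some seven days in currents like these, and nobody knows why. A fortnight's soak could swap faint peaks for disks I can scarcely process, and I might clear the guilty tributary for want of a usable sample. Cleaning up the extracts wouldn't rescue them.

So bare exposures stay within one to four days. To go longer, I'll add 0.2 µm polyethersulfone membranes and calibrate first. Covered disks with 15 cm² exposed sample only about 0.04–0.11 L/day, so I must check that the extra time really gains me mass. I'll also get triclopyr's half-time before fixing a retrieval day, because a covered disk can be halfway to equilibrium by day six, with diminishing returns afterwards.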